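Live imaging of the Golgi is meant to reveal which sorting factors export its cargo. But when one is disabled, cargo can escape through microtubule-dependent tubules, and the Golgi still empties. The defect becomes clear when microtubules are disrupted too. In general, closing one of two exits may scarcely slow a loss.

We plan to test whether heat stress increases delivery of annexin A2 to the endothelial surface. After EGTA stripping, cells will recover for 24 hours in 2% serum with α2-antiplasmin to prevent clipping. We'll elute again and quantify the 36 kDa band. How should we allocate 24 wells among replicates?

Here too, only one path of loss is closed, so another could keep draining the pool.

| Golgi | Cell surface |
|---|---|
| Cargo leaves | Full-length protein disappears |
| Sorting factor | Plasmin |
| Tubules | Another protease |

The 36 kDa band will understate the surface pool, however many replicates you run.

**Learn this:** a chymotrypsin-like activity, probably from serum, can make most of the 33 kDa form, and plasmin makes a near twin. Preservation requires blocking both.

**Do this:** use eight wells in each of three independent experiments. Give heated and control cells 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, both or neither. Compare the doubly inhibited wells, and blot their medium too, since plasmin inhibitors increase annexin A2 release.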